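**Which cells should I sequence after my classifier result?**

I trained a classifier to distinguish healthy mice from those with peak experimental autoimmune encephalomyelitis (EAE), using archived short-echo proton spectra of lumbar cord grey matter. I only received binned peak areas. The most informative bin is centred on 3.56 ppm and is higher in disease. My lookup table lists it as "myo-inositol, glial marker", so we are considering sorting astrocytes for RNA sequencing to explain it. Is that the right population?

**Best answer**

That bin cannot select a cell type for you. Your table follows brain convention, whereas in mouse lumbar grey matter the larger contributor seems to be glycine. Binning merges it with myo-inositol, however well the classifier performs. With areas alone, label the increase "probably glycine, with a possible myo-inositol contribution".

Before sorting anything, ask for the raw spectra. Fit them through 4.2 ppm with both molecules in a basis matched to the acquisition, and check whether taking glycine out spoils the fit at 3.45–3.65 ppm. Trust estimates with Cramér-Rao bounds up to roughly 15%, and check creatine against water if you use ratios. Credit myo-inositol only if its other signals, such as 4.06 ppm, also grow. It may be too poorly measured to judge, which leaves its change open.

The evidence here covers little beyond peak disease in one model, so chromatography on spare cord would be worthwhile. If glycine is confirmed, follow up amino acid metabolism without assuming an astrocyte source. Your mice may well have gliosis, but showing that takes independent evidence such as staining.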